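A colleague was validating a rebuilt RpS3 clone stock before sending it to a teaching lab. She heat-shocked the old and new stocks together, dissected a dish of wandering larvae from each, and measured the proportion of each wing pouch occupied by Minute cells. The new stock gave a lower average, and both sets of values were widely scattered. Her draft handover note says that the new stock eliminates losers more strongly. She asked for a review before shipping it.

The note is premature, because she did not record sex. Minute coverage runs substantially lower in male wing pouches, so a dish containing more males could account for the lower average, and mixing sexes would also explain the scatter. Both stocks could be behaving identically.

She should repeat the shared heat shock, separate males from females before dissection, and compare loser area divided by pouch area between stocks within each sex. Rebuilding with an autosomal FLP would be no substitute, as the sex difference persists there. Neutral clones do not show it, so they can check induction but cannot justify pooling.

A claim about elimination also needs a death measurement. In full-depth stacks, she should score the apoptotic fraction of losers within 8 µm of winners and in clone centres. The sexes do not detectably differ in border death. If one stock still has lower coverage but equal border death, growth is the likelier explanation.

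Since the sex effect is documented by only one laboratory, she should check its size in siblings from one vial and include that in the handover.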